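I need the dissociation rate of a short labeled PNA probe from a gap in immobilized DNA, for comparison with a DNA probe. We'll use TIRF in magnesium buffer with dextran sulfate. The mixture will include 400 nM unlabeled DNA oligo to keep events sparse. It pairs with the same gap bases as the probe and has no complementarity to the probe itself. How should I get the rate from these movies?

Most people would worry that the extra oligo will soak up probe in solution, but yours can't pair with it. What concerns me is measuring a departure rate while something else is competing for the site. Departures may then include assisted ones as well as spontaneous ones, so the rate describes the whole mixture.

If your unlabeled oligo helps the PNA leave, the reciprocal of the dwell will overstate spontaneous dissociation. It may also affect the two probes unequally, distorting your comparison.

With short DNA probes in gaps, 100–600 nM complementary competitor can markedly reduce dwell along with total binding, even without a designed toehold. It may displace the probe, though preventing rebinding too fast to resolve could look similar. Results vary from lab to lab, and I can only suspect that it extends to PNA.

Measure it for both probes, using a surface sparse enough to image without competitor. Run 0, 100, 200, 400 and 600 nM matched oligo, and a separate single-mismatch series. Fit the dwell distribution and count localizations per molecule at every point, checking with shorter exposures. Plot 1/τ against concentration and try 1/τ = 1/τ₀ + kC, fitting k yourself instead of borrowing a slow rate from long duplexes. If the plot is flat, your 400 nM data will serve. Otherwise, compare the probes by their apparent off-rates at zero competitor.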